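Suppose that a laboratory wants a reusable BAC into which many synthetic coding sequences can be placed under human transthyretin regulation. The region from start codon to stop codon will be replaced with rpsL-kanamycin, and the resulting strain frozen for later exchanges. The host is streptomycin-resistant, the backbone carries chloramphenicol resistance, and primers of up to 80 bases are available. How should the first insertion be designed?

Every product will descend from a construct containing a part that none of them retains. Such parts attract little design effort, but they must persist through bacterial growth, and their placement can determine whether they do. Here, drawing the cassette to match the gene would seem natural, and would probably leave the laboratory with no stock to freeze.

The right direction has to be learned from precedent. At human transthyretin, rpsL-kanamycin gives stable intermediates when it opposes the gene and not when it follows it. The cause is unknown, so at an untested locus both would be built.

For this BAC, reverse the cassette. Attach its kanamycin end to the 50 bases preceding the start codon, and its promoter end to the 50 following the stop codon, using 24 cassette-binding bases per primer. Screen both junctions by PCR and confirm by digestion and pulsed-field electrophoresis. Retransform, selecting with chloramphenicol and kanamycin, and freeze a clone whose digest and streptomycin sensitivity survive regrowth. Each later coding sequence goes in the gene's direction.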